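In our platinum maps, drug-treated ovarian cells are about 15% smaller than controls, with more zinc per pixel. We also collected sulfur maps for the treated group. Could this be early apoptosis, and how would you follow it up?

It could be, but I'd first rule out beam shrinkage, because only the treated cells had sulfur maps. If those were separate, lower-energy scans taken before the platinum maps, that group received an extra dose that can contract even fixed, dried cells. A 15% loss of area gives about 18% more zinc per pixel with no change in zinc content.

This doesn't happen in every setup, so check it, starting with the scan logs. If sulfur came afterwards or from the same scan, it can't explain the difference in the platinum maps. Then compare cell areas in any optical images taken before exposure, or measure 50 to 100 unscanned cells per group on the same windows. If the unscanned treated cells are normal in size, the beam or your choice of cells is the likely cause. If they are also small, the difference arose earlier, through the drug or through unequal fixation and drying.

Next, integrate background-subtracted zinc over each cell. Unchanged totals mean the same zinc in a smaller footprint, which fits beam damage, rounding or apoptosis, while higher totals suggest accumulation. Use flux-normalised, fitted spectra, since the zinc K beta line overlaps the main platinum L line.

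To test apoptosis, treat fresh cultures at the same dose and sample at about 6, 24 and 48 hours, plus your imaging time point. Use annexin V with a viability dye, and confirm with caspase 3/7 activity or cleaved PARP. Early apoptotic cells are annexin positive and still exclude the dye. Run three independent cultures with vehicle and a positive control, such as 1 micromolar staurosporine for 4 to 6 hours. Collect the floating cells too, since rinsing removes many of the dying ones. If live cells shrink but these markers stay negative, measure their volume, as they may simply be less spread.

At the next beamtime, prepare both groups together, photograph them, and alternate treated and control cells with identical settings. Map platinum and zinc first at about 12 keV, then sulfur last for both groups.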